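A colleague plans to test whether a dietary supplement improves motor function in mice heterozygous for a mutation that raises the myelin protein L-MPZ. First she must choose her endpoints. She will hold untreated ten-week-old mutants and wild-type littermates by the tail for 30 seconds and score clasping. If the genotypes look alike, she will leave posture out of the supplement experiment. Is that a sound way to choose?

A quick clasping score is the natural starting point, but it would probably discard a usable endpoint. These heterozygotes tend to close their hindlimbs only after minutes. With ethical approval, she should film six minutes, stopping for distress, and compare hindlimb angles between genotypes at 1–2 and, chiefly, 4–5 minutes. This is workable, though not directly proven better than brief scoring. Late closure probably reflects motor impairment. Nerve conduction and rotarod deficits would support that without excluding passive hanging. She should choose her endpoints after seeing the late angles.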